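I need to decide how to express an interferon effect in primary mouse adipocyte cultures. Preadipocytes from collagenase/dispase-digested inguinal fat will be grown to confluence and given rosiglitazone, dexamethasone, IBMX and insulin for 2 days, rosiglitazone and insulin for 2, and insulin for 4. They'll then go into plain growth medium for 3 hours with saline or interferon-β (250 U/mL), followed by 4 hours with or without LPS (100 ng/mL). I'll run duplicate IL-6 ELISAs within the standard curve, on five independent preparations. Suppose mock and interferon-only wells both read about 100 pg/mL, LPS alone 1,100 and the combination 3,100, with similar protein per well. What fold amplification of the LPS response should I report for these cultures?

Your fold calculation relies on subtracting the right baseline and comparing similar amounts of cells. Interferon alone leaves IL-6 at 100 pg/mL, protein is similar and the readings are on the curve, so those conditions hold.

The differentiation cocktail was developed largely on cell lines such as 3T3-L1, which contain no immune cells and convert fairly uniformly. Inguinal preparations can retain undifferentiated stromal cells and some macrophages, which may contribute appreciable IL-6. That affects which cells you can credit, but leaves the ratio for the whole culture intact.

Drug-differentiated cells may also respond differently from adipocytes matured in the mouse. However, dexamethasone has been absent for six days and rosiglitazone for four, every arm shares that history, and LPS still gives an elevenfold rise. Culture history would matter for extrapolating to tissue, but your question concerns these cultures.

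Report a 3.0-fold amplification of the LPS-induced IL-6 response, calculated as (3,100 − 100)/(1,100 − 100). Calculate it within each of the five preparations and give the geometric mean with its confidence interval. The uncorrected ratio of 2.8 describes total IL-6, including basal secretion. Describe the material as primary mouse adipocyte cultures differentiated in vitro.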